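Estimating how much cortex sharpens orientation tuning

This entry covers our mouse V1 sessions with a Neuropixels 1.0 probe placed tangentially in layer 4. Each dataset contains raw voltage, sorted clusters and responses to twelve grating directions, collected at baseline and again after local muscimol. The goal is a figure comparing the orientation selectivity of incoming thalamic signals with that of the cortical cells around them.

The comparison depends on who goes into each group. Thalamic axons can lose roughly 80% of their firing under cortical muscimol. Calling all heavily suppressed units cortical therefore mixes inputs into the cortical group and can blur a real tuning difference.

1. Restore clusters rejected only for being small, multipeaked, widespread or automatically marked multiunit. Axons often look like this.

2. Build an all-channel mean from the raw spike band, with up to 50,000 spikes and sampling offsets corrected. Plot several milliseconds, clipped near 5 µV, because the telling feature is faint.

3. Flag brief spikes trailed by a second peak longer than 1 ms on more than 10 channels. The second peak matters because local cells can also have brief spikes.

4. Drop units whose shape changed and regions where cortex stayed active. Drift and weak drug exposure both make rate changes misleading.

5. Tabulate the remaining rate and the retained fraction, rate after divided by rate before. This is the central comparison: axons keep something like a fifth while adjacent cells keep a few percent. Judge within each session, since no single-unit threshold is validated and fast-spiking interneurons have no separate benchmark.

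6. When feasible, finish with tetrodotoxin (100 nL, 100 µM) in the lateral geniculate nucleus. Spikes originating there should disappear.

7. Call units with the waveform and surviving activity putative axons, and mark those that pass step 6 as confirmed. Omit contradictory units from both groups, as they may be partly silenced neurons.

8. Check that axons gather near layer 4 and have lower Fano factors (count variance divided by mean). Both support the assignment. Corticocortical axons are usually too faint to be a likely alternative.

9. Compare selectivity using baseline trials only, because the drug alters both populations.

Laboratories have had mixed results with this separation. Verify it with step 6 at your own dose, probe angle and brain state before publishing the figure.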